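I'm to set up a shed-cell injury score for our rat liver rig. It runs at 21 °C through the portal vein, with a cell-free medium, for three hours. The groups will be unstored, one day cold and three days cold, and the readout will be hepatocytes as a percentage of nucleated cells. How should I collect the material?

Background cells from the medium needn't trouble me, since it contains none. But I'll be inferring harm from whatever emerges intact, and that makes timing part of the measurement. Heavy damage might destroy the things being counted or postpone their exit, so that an early look finds very few.

My instinct would be to catch the first washout. In rat livers, though, its hepatocyte share is about eightfold lower after three days than after one, possibly through lysis, possibly through slow detachment. I'd be calling my worst group nearly healthy.

The most injured livers give up whole hepatocytes later, so I need the fluid from the entire recirculation. I'll divert 100 ml, recirculate about 400 ml for the three hours with fixed pressure limits, and collect it, well mixed, before flushing. Within an hour I'll spin at 200 g and stain, then record ASGR1-positive, CD45-negative, SE1-negative cells as both a share and a total.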